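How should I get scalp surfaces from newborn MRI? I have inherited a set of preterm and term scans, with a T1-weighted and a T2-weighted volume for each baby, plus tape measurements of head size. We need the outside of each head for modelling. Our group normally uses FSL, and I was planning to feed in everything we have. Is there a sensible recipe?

Best answer: Leave the T2 out to begin with. In newborns, giving FSL Betsurf both images can nearly double the mean scalp error relative to T1 alone, and more than double the 95th percentile. Weak scalp contrast on T2 may drag the fit off the edge.

Discard scans where the scalp is cropped or distorted by motion or swelling. Find the T1 threshold maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on either side. Fill the mask in all three planes and keep its one-voxel boundary. Expect about the same average accuracy as T1-only Betsurf, with much smaller worst errors.

The evidence is limited, so run both and hand-trace about three babies at each of four ages, having colleagues repeat a couple. Measure nearest-boundary distances in both directions, then plot each baby's mean, 95th percentile and maximum against age. When means are close, let the tails decide, and admit T2 only if it clearly helps. Finally, check model circumferences against your tape values for correlation and offset.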